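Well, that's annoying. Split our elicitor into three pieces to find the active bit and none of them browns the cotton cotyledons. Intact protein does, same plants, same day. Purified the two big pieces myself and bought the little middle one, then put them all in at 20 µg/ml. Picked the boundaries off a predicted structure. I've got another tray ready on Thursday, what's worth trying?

Most likely the activity needs a fold or a stretch of sequence that your cuts disrupted, so overlapping pieces are the best next step. The bought middle piece could also be a false negative, since some short sequences kill tissue on a carrier protein but not as free peptides. Dose is less likely, since at 20 µg/ml each fragment is already at a higher molarity than the intact protein would be.

For Thursday, I'd use what you have:

1. Run the intact protein at 20, 5 and 1 µg/ml. If it only just works at 20, even a modest loss of potency would make a fragment look dead.

2. Test each piece at 20 and 100 µg/ml, and the middle peptide up to about 50 µM if soluble. Fragments can bind weakly or be degraded quickly in the apoplast, and browning at a higher dose would give you a lead. So would an oxidative burst, if you can run a luminol assay.

3. Try equimolar pairs and all three together. Recovery would suggest that more than one region is needed, although a negative won't tell you much because the pieces may not reassemble.

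4. Include matched buffers and, if available, a mock purification, so you can trust any browning at high doses.

5. Compare intact protein with a sample boiled for 15 minutes. If it has disulfides, also reduce and alkylate some, then desalt it. Surviving activity points towards a linear epitope you may have cut through or left in the free peptide, while loss suggests that folding matters. This is probably your most informative comparison.

Beforehand, spin the two big pieces and run the supernatants on a gel to check that they're soluble and intact. Make sure the bought peptide really dissolved, too. Use at least six seedlings per treatment, and drop the mixtures first if space is short.

For the next round, make the first two pieces as one construct and the last two as another. Also fuse the middle piece to His-tagged maltose-binding protein and leave the carrier attached. It may not help in cotton, so compare it with the free peptide, intact protein and identically purified carrier at equal molarity. If activity survives denaturation, also order 25- to 30-mers spanning each cut. If it doesn't, switch to small terminal deletions or surface substitutions in the intact protein, which are more likely to preserve the fold.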